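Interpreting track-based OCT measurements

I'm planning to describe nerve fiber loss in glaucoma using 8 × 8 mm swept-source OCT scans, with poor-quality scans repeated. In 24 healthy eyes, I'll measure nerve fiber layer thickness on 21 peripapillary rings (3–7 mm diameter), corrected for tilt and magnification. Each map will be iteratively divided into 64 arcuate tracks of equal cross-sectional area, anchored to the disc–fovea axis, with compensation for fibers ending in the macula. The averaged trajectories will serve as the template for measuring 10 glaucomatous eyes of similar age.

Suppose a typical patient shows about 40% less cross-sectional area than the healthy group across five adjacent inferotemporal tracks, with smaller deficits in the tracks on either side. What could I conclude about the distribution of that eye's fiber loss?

Let's start with what the method relies on. Equal-area divisions follow fibers when axon bundles are conserved from ring to ring, allowing for those that end along the way. We build the tracks in healthy eyes, where that is reasonable, and then hold them fixed, so a patient's damage cannot drag the boundaries around.

Does the template transfer? Glaucoma removes axons without substantially rerouting the survivors, but individual trajectories vary. Our tracks average about 5.6 degrees and are narrower in the thick inferotemporal bundle, so a mismatch might shift a defect by roughly a track or two. That could blur its edges, but would hardly move it to another region. A displaced healthy bundle would also leave a surplus nearby, whereas we see deficits on both sides.

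We should also remember that vessels and glia remain after axons die, so area loss may somewhat understate axon loss without changing its location.

We can conclude that this eye has a localized inferotemporal arcuate defect, deepest across about five tracks and tapering on either side, with approximate borders. Those tracks normally hold about 8% of the total area, so the core deficit represents about 3%. We would expect any corresponding field loss to be superior.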